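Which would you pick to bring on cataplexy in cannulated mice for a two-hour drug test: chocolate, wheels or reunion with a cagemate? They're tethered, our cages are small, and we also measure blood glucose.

I'd pick chocolate if glucose is only a welfare check or can be measured on another day, but wheels if it is an outcome during those same two hours. Assuming it is an outcome, use a low, open saucer wheel. Running normally increases cataplexy in narcoleptic mice, and an open design leaves the tether clear. Exercise shifts glucose too, but it avoids a sugar load that varies with the drug's effect on appetite.

A saucer needs roughly 15 cm of floor, so try one in your cage first. Fix the base down, use a counterbalanced swivel, and check that a mouse collapsing off the edge cannot pull the line taut. Give seven to ten days of wheel access, including at least three nights tethered, since a new wheel mostly prompts exploration. Log revolutions, because a drug that reduces running could look anticataplectic.

If the wheel won't fit or the mice won't run tethered, use a small, fixed portion of milk chocolate, around 0.2 g to start. Introduce it a few days beforehand and weigh any leftovers. It is the easiest trigger in your cages, but even that amount can raise glucose, so measure the drug's glucose effect in separate sessions without it. I'd skip reunion, because cagemates chew and tangle lines, males may fight, and the excitement raises glucose anyway.

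Run a full vehicle session first to confirm that you get several attacks in two hours, and size the study on that rate. Pontine cannulation plus infusion shortly before recording can nearly abolish attacks even with a wheel, leaving little for a drug to suppress. Other targets and remote infusion may differ. If attacks are scarce, pilot longer recovery, more habituation, infusing without handling, or chocolate.

Start at lights off and give each mouse drug and vehicle in counterbalanced order, at least two or three days apart. Score blind, and report attacks per hour awake as well as totals, so that sedation doesn't pass for efficacy.

Tail sampling can itself suppress cataplexy, so take baseline glucose about an hour before infusion and the next sample after recording ends, keeping food access the same each time. If you need a time course, collect it on a separate day.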